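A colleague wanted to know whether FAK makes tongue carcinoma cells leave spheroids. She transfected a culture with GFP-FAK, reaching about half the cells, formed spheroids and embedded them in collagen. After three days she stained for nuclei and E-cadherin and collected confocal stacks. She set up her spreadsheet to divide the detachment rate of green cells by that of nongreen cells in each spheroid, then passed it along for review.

Nongreen cells in these spheroids are an exposed group, because they share contacts, collagen and medium with the expressers. Detachment may occur mainly among them. Her ratio could then fall below one, suggesting that FAK holds cells in place, even though transfection increased escape. Dividing by the same ratio from a control would not fix this.

The essential revision is to take every baseline from separate cultures.

1. She should repeat the experiment alongside GFP-only spheroids of matching size and transfection efficiency.
2. Every cell should be recorded as green or nongreen, and as interior, edge or detached.
3. She should calculate D, detached cells divided by counted cells, for the total and for each color class.
4. For each of those three groups, she should take D(FAK) − D(GFP-only). The total gives the overall effect, nongreen cells give the neighbor effect, and green cells give the effect in expressers, including whatever their neighbors do to them. Subtraction works even if no control cell detaches.
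5. Junctional E-cadherin needs the same contrasts, at matched positions and fixed imaging settings, without normalization to adjacent nongreen cells. Vimentin and N-cadherin should be added because a partial mesenchymal transition can leave E-cadherin in place.
6. Each independent transfection should supply one set of contrasts, with pilot variability determining how many are needed. Her report should lead with the overall effect.

Blots and invasion area can conceal the response, so she should also record circularity, 4π × area/perimeter², which drops as strands form.

Evidence that FAK acts on neighbors is largely qualitative, and a nongreen escapee may simply have lost its plasmid. She can check by mixing separately labeled, never-transfected cells with each kind of transfectant and scoring the labeled cells. Until then, extra nongreen detachment is only consistent with a neighbor effect.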